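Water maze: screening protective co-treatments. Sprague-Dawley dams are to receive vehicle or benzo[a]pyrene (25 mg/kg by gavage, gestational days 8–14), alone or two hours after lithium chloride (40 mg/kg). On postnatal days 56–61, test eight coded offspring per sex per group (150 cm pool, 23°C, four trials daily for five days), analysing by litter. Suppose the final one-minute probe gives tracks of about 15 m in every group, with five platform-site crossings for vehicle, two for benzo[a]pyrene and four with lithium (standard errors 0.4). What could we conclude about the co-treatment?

A track of 15 m in one minute means a speed of 25 cm/s, which is ordinary for a young adult rat. Motor impairment or fatigue could reduce crossings without affecting memory, but explaining a fall from five to two by distance alone would require about 60% less swimming. The equal tracks exclude that.

The measure might also be compressed by a floor or ceiling. Assuming a 10 cm platform, a random 15 m path sweeps roughly 1.5 m² of a 1.8 m² pool, giving about one crossing. Two crossings therefore suggest weak localisation, while four or five indicate a directed search. Five crossings allow about 12 seconds per return, so there is room for better performance too.

Lithium could conceivably disappear before it is needed, or linger and affect testing directly. The dose is about 0.94 mmol/kg, giving body-water concentrations of roughly 1 mM, within the active range. With a half-life of several hours in rats, most remains when benzo[a]pyrene is given, and exposure overlaps its absorption and metabolism each day. Testing comes about nine weeks after the last dose, long after lithium has cleared.

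The co-treatment can therefore be said to lessen the benzo[a]pyrene-induced deficit in probe performance, consistent with protection of spatial learning or memory. Taking the errors as litter-based, the gain of two crossings has a standard error of about 0.57, making it roughly 3.5 standard errors and about two-thirds of the deficit. The remaining one-crossing gap from vehicle is only 1.8 standard errors, so neither complete rescue nor residual impairment is established. Lithium merits follow-up as a protective candidate, with the lithium-only comparison showing whether the benefit is specific to exposed offspring. These data do not identify its mechanism.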